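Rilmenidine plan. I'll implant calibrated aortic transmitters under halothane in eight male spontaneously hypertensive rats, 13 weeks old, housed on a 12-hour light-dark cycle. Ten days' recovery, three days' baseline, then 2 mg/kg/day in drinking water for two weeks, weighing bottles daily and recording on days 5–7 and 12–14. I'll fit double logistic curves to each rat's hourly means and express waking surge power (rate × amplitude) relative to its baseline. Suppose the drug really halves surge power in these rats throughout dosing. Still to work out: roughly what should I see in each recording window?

Let's write down the ratio, treated power over baseline power, and ask what differs between top and bottom besides the drug. A constant transmitter offset drops out of the amplitude, and a constant gain error drops out of the ratio. Time doesn't cancel, because baseline always comes first. Our rats are nearly 15 weeks old at baseline and about 17 weeks old at the end, and they are further from surgery too.

How much could that matter? Daily pressure rhythms have generally returned within about a week of implantation, so ten days is reasonable recovery. The steepest development of hypertension is also behind these rats, and a further small rise in mean pressure needn't change the size or speed of the waking transition. To hide a halving, untreated power would have to double in a fortnight. An illustrative drift of 10% either way would only move our ratio to 0.45 or 0.55. A vehicle group would measure that drift, but we have no reason to expect it to dominate.

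Next we have hourly averaging, which blunts a steep rise more than a shallow one and so may not cancel exactly. For a transition taking two hours or more, the loss in fitted rate is roughly 5 to 10% at most, and part of that is shared by both recordings. A rise completed within one hour would give a poorly determined rate, so we should look at the individual fits, but a rise spread over the hours around lights-off is adequately sampled.

We should therefore see surge power at roughly 0.5 of baseline on days 5–7 and roughly 0.5 again on days 12–14, measured at the light-to-dark transition when rats wake. Individual rats will scatter, mainly through the rate estimate, but we expect no systematic fading or deepening between windows.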